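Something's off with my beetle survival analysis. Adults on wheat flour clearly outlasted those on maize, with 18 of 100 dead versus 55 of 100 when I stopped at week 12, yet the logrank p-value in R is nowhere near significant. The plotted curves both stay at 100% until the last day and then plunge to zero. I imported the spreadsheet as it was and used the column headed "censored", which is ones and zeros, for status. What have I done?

Your status variable is almost certainly backwards. In a column headed "censored", 1 normally means the beetle was still alive or lost, but R's Surv() reads 1 as a death. Your real deaths were therefore treated as dropouts, keeping the curves at 100%, and all the survivors apparently died together at week 12, leaving no difference to test.

Make a new column and rerun, substituting your own names:

```r
library(survival)
d$dead <- 1 - d$censored
table(d$flour, d$dead, useNA = "ifany")
fit <- survfit(Surv(time, dead) ~ flour, data = d)
plot(fit, col = 1:2, mark.time = TRUE)
survdiff(Surv(time, dead) ~ flour, data = d)
```

You can confirm the fix from the output:

- The observed deaths should be 18 for wheat and 55 for maize. Your original analysis will have shown 82 and 45.
- The curves should step down to about 82% and 45%, with censoring marks at week 12.
- The p-value should be far below 0.001.

If the counts don't match, look for blanks or miscoded rows, and check that there is one row per beetle. Keep the survivors in, with their time set to week 12 in the same units as the deaths.

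If the beetles shared containers, they aren't fully independent, so with several jars per flour, add jar as a random effect using coxme. When you write up, report survival at week 12 or a hazard ratio with its confidence interval. The wheat median will show as NA, which is correct because fewer than half died.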